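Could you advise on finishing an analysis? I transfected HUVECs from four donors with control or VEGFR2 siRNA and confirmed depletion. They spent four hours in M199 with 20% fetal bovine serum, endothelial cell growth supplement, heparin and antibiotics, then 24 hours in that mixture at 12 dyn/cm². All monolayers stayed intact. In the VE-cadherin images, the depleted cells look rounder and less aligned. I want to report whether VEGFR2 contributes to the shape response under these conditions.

A standard comparison of control and knockdown will answer this. VEGFR2 dependence can be hidden when HUVECs are sheared in EBM-2 with 2% serum, where depleted cells still orient and lengthen. Yours were sheared in M199, which lets the requirement show, so go ahead with the images you have.

1. Code the files so that the person outlining cells cannot tell which siRNA was used.
2. Segment more than 500 cells per channel, drawing on five or more fields, and fit an ellipse to each outline.
3. Divide the major axis by the minor axis to obtain elongation.
4. Measure the angle between the major axis and the flow. Report parallel and perpendicular fractions separately, using the same angle limits throughout.
5. Reduce each channel to one value per measure, then compare the siRNAs with donor as a blocking factor. Cells sharing a channel are not independent replicates.

If the measurements bear out your impression, report that VEGFR2 depletion impairs alignment and elongation. Give the effect sizes and confidence intervals, and state the medium and shear as usual.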